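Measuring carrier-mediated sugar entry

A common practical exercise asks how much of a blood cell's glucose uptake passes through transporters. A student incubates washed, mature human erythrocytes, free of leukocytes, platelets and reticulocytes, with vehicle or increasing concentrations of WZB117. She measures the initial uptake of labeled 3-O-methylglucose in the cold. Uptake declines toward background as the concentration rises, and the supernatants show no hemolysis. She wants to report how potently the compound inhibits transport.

The ordinary dose-response analysis is appropriate. WZB117 becomes hard to interpret when an outcome could depend on mitochondria. In activated human CD4+ T cells, for example, it can reduce oxygen consumption at concentrations far below those that stop glycolysis. That finding varies between laboratories, and anyone using respiring cells should check both rates across doses. Mature erythrocytes, however, have no mitochondria, so there is no mitochondrial respiration for the compound to disturb.

The student should subtract the counts in a sample stopped at time zero, which represent label trapped outside the cells. She should then normalize to cell number and confirm that her sampling times lie within the linear phase of uptake. At each concentration, fractional inhibition equals 1 − (uptake rate with drug / uptake rate with vehicle).

Fitting these values against the logarithm of concentration gives the half-maximal inhibitory concentration. She should report it with the temperature, sugar concentration and preincubation time, and can read the decline as inhibition of glucose transport.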